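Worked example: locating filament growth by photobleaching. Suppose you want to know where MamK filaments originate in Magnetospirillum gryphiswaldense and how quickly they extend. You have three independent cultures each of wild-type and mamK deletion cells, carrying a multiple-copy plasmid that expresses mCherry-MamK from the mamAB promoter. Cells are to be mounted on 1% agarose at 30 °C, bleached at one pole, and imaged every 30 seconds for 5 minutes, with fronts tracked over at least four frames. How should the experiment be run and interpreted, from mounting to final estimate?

The signal begins as mature mCherry-MamK in the cytoplasm, which then joins filaments. Little new protein can be made and matured in five minutes, so growth is revealed mainly by existing unbleached subunits. These diffuse across a bacterium in roughly seconds or less, so a prolonged pulse could bleach the supply. A brief pulse that spares most of the cell's fluorescence avoids this.

Returning fluorescence could also come from soluble protein or mCherry leaving a dark state. Both brighten the region quickly and in place, so neither should produce a front advancing over four frames. Intact filaments sliding into the region would enter from its bright boundary, whereas polar assembly produces signal at the tip, separated from the old signal by a dark gap.

Finally, plasmid expression raises the subunit supply, and the fusion mixes with native MamK only in wild-type cells. Agreement between backgrounds would argue against a large tag effect, although the speed still applies to these expression conditions.

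Mount growing cells on medium-based pads, seal against drying, and equilibrate at 30 °C. Choose moderately fluorescent cells with normal filaments, record prebleach images, bleach one pole, and image immediately and then every 30 seconds. Correct drift, draw kymographs along the curved cell axis, and record where signal first appears. Fit front position against time, stopping before it merges with unbleached signal. Four frames span 90 seconds, so an illustrative speed of 0.3 μm/min gives a measurable 0.45 μm displacement, while slower fronts need longer tracks. Report speeds by culture and background, along with the fraction of cells lacking trackable fronts. Fronts that repeatedly emerge at the pole and advance towards midcell support polar initiation, without excluding other origins, and their slopes give the apparent extension rate.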